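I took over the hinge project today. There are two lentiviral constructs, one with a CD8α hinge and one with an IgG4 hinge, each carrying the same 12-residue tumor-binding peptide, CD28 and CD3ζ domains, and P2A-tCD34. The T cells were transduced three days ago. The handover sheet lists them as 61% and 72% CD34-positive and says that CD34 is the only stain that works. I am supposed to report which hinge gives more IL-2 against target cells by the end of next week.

What catches my eye is that nobody has measured either receptor. Those percentages tell me the vectors got in and CD34 was made. One of these CARs could still be nearly absent, however alike the maps look, and after matching on CD34 I would blame its hinge for the low IL-2. I can't put odds on that, since neither the frequency nor the mechanism is established. But both receptors contain CD3ζ, so I can see them on a western before I normalize anything.

On day five I'll repeat the flow, then wash and lyse roughly five million cells from each culture and from this donor's untransduced flask. I'll check the freezer for lysates of a reliable CAR or marker-free versions too.

I need equal protein on a reducing gel and an antibody to the CD3ζ cytoplasmic tail, initially at 0.2 µg/mL. These small CARs could overlap GAPDH, so that antibody must come from another species and be read in the other fluorescence channel.

Every lane should show endogenous CD3ζ around 16 kDa. I'll multiply each CAR's residue count by 0.11 kDa, allow some extra for sugars, and look there for a band missing from the untransduced lane. Anything far heavier might be CAR still joined to CD34. From an unsaturated scan, I'll divide CAR by GAPDH and then by the CD34-positive fraction. That is only a rough guide, with no validated cutoff, and it won't tell me what is on the surface.

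If the two look alike, I'll even out the percentages with untransduced cells and plate by CD34-positive counts. If they are substantially different, I'll have to call the IL-2 comparison confounded. If one barely shows despite good CD34 and endogenous CD3ζ, I'll report failed expression, because plating more cells would fix nothing. Then I'd sequence the plasmid and remove the marker cassette. If that restored expression and function, I'd compare both hinges marker-free.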